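Digesting cartilage is meant to release its cells so that we can catalogue the proteins they held in the joint. But digestion takes all night, and the cells spend that night making stress proteins. Unless we lightly fix the tissue beforehand, our catalogue partly describes the isolation.

Now take BeHAPe cells, a human line built for recording sodium currents. Pipette them vigorously and their membranes bulge, probably because of an unintended mutation, making it hard to attach an electrode. These cases involve different biology, yet in both, getting cells ready changes the cells we meet. Keep that in mind for this proposal.

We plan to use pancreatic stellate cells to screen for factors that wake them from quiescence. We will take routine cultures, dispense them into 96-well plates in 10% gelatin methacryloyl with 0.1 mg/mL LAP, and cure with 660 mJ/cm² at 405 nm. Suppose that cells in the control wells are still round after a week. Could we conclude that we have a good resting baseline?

Where is our equivalent of the enzyme bath or the pipette? It is the cure, which every cell undergoes before meeting any factor. If that leaves them too damaged to spread, we will overestimate quiescence and may discard real activators because dying cells cannot answer them.

And here is something you couldn't deduce. These cells tolerate LAP, and they tolerate the light, but together the two can kill them even at this low dose. Radicals are probably responsible. So roundness establishes no baseline.

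We can't borrow fixation from the cartilage workers, because we need a living response. Instead, give the cells 5 mM N-acetylcysteine for two hours just before harvest, then wash three times with PBS. The gel still sets, more cells survive, and networks form within a week without added activators. Check those gels by live/dead staining, and compare activation genes such as ACTA2 and IL6 with monolayers before choosing your baseline.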